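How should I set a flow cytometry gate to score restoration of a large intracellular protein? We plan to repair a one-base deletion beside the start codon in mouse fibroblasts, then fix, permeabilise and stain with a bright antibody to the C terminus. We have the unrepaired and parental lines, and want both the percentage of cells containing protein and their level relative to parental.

Best answer. Your starting material is nominally dead but almost intact, and things in that state often retain enough output for a good detector. A high-copy T7 plasmid, for instance, can still express protein in E. coli lacking T7 polymerase, possibly through the host enzyme.

Your unrepaired cells could be similarly productive. Gating on them would then classify protein-containing cells as empty, and subtracting their fluorescence would understate the repaired cells' level.

Frameshifts at the start codon can leave up to roughly a tenth of normal protein, probably from a downstream ATG. The evidence is narrow, but out-of-frame ATGs and negative discovery proteomics offer no guarantee. Make an independent gene deletion, confirm loss of its transcript, and stain it with your samples. Use that null for the protein-negative gate and for subtraction. If unrepaired cells sit above it, report their residual level, and score repair as a further increase.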